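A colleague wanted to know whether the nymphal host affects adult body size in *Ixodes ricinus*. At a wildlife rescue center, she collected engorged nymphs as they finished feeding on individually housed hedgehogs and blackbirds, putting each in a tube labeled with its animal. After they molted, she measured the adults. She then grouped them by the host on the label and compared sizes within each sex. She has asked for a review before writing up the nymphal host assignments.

Her assignments are sound, and she can keep them as they stand.

A reviewer has reason to pause when adult ticks are sorted by nymphal host. If the adults were caught questing and their hosts inferred from remnant DNA, the assignment would be unsafe. Larval host DNA can persist through two molts, so a lone detection may belong to either meal, and two detections may both be real. Findings on how often this happens vary among laboratories. Anyone relying on such an assay should check it with adults reared on a different known host at each stage.

Here, however, each nymph was collected from the animal that fed it. The label records the nymphal meal directly, and nothing left over from the larval meal can change that record. There is no reason to mark the stage as unresolved or to calculate a range of possible host shares.

She should go ahead with the size comparison and state in her methods that hosts were recorded at collection.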